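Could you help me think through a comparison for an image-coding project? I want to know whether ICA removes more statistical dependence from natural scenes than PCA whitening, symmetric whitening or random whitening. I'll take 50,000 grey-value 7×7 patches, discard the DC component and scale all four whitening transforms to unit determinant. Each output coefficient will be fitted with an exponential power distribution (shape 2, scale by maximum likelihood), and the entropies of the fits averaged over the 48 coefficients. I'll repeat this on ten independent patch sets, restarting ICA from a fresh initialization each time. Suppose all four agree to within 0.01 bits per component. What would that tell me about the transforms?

Your comparison rests on a sound identity: with the determinant fixed, joint entropy is the same for every transform, so differences in summed marginal entropy equal differences in dependence. The difficulty is how you estimate those marginals.

An exponential power distribution with shape 2 is a Gaussian, so its fitted entropy depends only on variance. All four transforms whiten the data and differ only by a rotation, assuming the usual orthogonal ICA. At unit determinant, every coefficient therefore has the same variance and the same fitted entropy. The sparse, heavy-tailed structure that ICA seeks never enters the calculation, and new patch sets or restarts cannot change that.

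You might also wonder whether the exponential power family fits well enough. With the shape free, it generally describes natural-image coefficients well, so the remaining misfit is a much smaller concern.

Agreement within 0.01 bits would therefore tell you only that your whitening and scaling worked, and nothing about which transform removes more dependence. Fit both shape and scale for each coefficient, and cross-check with a histogram or spacing-based entropy estimator. I would then expect shapes well below 2 and the lowest entropy for ICA, with a modest lead over the best alternative.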